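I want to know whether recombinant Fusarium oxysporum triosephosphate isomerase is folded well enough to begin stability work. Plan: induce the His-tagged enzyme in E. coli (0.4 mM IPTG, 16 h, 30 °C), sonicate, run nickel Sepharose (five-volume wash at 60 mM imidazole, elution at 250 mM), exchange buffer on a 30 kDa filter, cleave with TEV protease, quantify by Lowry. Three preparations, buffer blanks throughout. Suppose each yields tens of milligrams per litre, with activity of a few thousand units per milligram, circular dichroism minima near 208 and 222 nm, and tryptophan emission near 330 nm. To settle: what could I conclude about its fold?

I'll follow the enzyme from the ribosome. It has sixteen hours at 30 °C to fold into its barrel and pair with a partner, and chains that fail mostly aggregate or are degraded. Survivors face brief sonication, tolerable if kept cold, and then imidazole, which is mild at these concentrations. The 60 mM wash may dislodge a few, but that costs only yield.

Next it is pressed against a 30 kDa membrane. Could a subunit of roughly 27 kDa slip through? It travels as a tight dimer of about 54 kDa, so it should mostly be retained, and recovering tens of milligrams per litre would show that losses were tolerable.

It then waits with TEV protease, which trims the tag and should leave the barrel alone. With no removal step, protease and tag remain and contribute to the Lowry value and spectra. At a typical few percent by mass, though, they would slightly lower specific activity and could not create the overall signature.

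Is it still native when measured, or could a folded minority be hiding a damaged majority? Catalysis requires a precisely assembled dimer, and a few thousand units per milligram is in the range of fully competent triosephosphate isomerases. A small active fraction would need implausibly high turnover for an enzyme family already near the diffusion limit, and traces of the E. coli enzyme fall far short for the same reason. The spectra independently report on the bulk protein, with the 208 and 222 nm minima indicating substantial helix and the 330 nm emission indicating buried tryptophans, which would emit near 350 nm if unfolded.

I would conclude that the enzyme is predominantly folded, catalytically competent and very likely dimeric, consistent with the expected barrel, and ready for stability work. I would remove the protease and tag with a second nickel pass, if the TEV is His-tagged, for cleaner unfolding curves.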